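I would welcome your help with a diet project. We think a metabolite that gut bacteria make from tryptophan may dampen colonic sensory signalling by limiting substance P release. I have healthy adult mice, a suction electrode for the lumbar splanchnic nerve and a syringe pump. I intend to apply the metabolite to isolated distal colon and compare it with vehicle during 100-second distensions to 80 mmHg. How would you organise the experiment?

Your trace will sum the spikes of many afferents as the wall stretches, and how much of it depends on substance P varies with the distension. In healthy mouse colon, the receptor blocker aprepitant and the release inhibitor cromolyn have no detectable effect on your proposed ramp. Each lowers the response to slow filling to 120 mmHg by about a third.

Why the difference? Probably a short ramp ends before much peptide is released, although the higher pressure may be responsible. You needn't settle that, because this plan keeps both features.

Add atropine and nifedipine (10 µM each), close the outflow and fill twice to 40 mmHg at 1 mL/h. Start metabolite, vehicle or 10 µM aprepitant in separate colons, and maintain treatment during one fill to 120 mmHg at that rate. Scale baseline-subtracted firing to the second reference peak, taken as 100%, and compare areas under the pressure-response curves.

Reduced firing would not by itself prove reduced release. If the metabolite does lower the area, take it on to direct release measurements.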